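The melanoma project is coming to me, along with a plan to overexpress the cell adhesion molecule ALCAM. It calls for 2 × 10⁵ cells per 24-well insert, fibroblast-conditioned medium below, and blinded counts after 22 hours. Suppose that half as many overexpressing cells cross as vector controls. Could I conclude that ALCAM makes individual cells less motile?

I would be attributing the whole difference to one property when the groups may differ in two. If both affect the outcome, the apparent effect can have the wrong size or even the wrong sign. I remember that children recall answers to long sums less well, possibly because intermediate totals interfere. When those answers also get the shorter delays, the cost of waiting is hidden.

Motility corresponds to the delay here, and adhesion to the length of the sum. That many cells would roughly carpet the membrane, with most of a day to attach to each other. A halved count might mean that ALCAM cells stay together, while moving just as well or better alone. L1CAM's apparent effect can reverse in a prostate line, probably for this reason. I don't know that ALCAM does likewise, but I could claim only reduced crossing under crowding.

To say anything about individual cells, I need thin seeding and early fixation. I'll add inserts with 2 × 10⁴ cells and sample both lines at both densities after 4, 8 and 16 hours. I'll use the earliest countable time at which the sparse cells are largely unclustered. A similar deficit at both densities would support lower motility. If it vanishes or reverses in the sparse inserts, I'll report both results and judge individual motility from those inserts.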